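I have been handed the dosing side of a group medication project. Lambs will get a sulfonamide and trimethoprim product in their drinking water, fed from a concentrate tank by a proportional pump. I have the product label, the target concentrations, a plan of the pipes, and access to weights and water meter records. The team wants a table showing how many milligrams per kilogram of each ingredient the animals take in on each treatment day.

Most people would start by measuring the sulfonamide and filling in the other column from the label. But that ratio describes the bottle, and I need to know what reaches the animals. Trimethoprim can drop to something like one twentieth of target while the sulfonamide comes through well, probably by precipitating. I cannot trust my eyes either, because this can happen on the first day, with organic diluent and a tank that looks perfectly mixed. Above all, then, I need both drugs assayed in trough water.

Beforehand, I will divide each target by the pump fraction to get its stock strength. I will read published solubilities as warnings only, since even less may arrive than a saturated tank would provide. I will also test a batch in the farm's water, at its temperatures, for the entire time between refills.

During treatment, I will sample the tank and several troughs just before each refill and about 1, 4, 8 and 12 hours on. Each result divided by its target gives me recovery. If both drugs start low, the lines are probably filling, which may take half a day. If only one stays down, it is being lost selectively, and the tank results will show whether that begins before the pump. I would then try thinner stock at a higher pump fraction, or change formulation, and repeat the assays.

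Each table entry will be concentration (mg/L) times intake (L/kg), summed across that day's intervals. Anything unassayed goes in as "not determined", with its nominal dose footnoted and a caution that far less may have arrived. I will not borrow a correction factor, because the evidence is slim and our system may lose less.

I also need daily checks for deposits, a final flush and follow-up samples, since trimethoprim can remain three days or longer. Before anyone claims that both drugs worked, I want plasma results, as little oral trimethoprim reaches the circulation of weaned lambs.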